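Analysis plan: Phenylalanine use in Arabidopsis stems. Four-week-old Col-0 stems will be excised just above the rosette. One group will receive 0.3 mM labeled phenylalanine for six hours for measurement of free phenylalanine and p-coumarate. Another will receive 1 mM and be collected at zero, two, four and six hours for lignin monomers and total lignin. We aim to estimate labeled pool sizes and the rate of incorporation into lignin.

**Tissue.** All primary estimates will come from the basal 2 cm, with ten triple-rinsed segments forming each replicate. Under the 0.3 mM conditions, free labeled phenylalanine and p-coumarate are approximately twenty to thirty times as concentrated in this segment as in higher ones. Whole-stem values would therefore combine dissimilar labeling states and understate basal concentrations.

**Pools.** Labeled and unlabeled compounds will be expressed per gram fresh weight of basal tissue.

**Flux.** At each harvest, labeled lignin will be estimated as total lignin multiplied by the ratio of labeled to total released monomers. Its change with time will provide a working estimate of flux. We will not assume a steady state, because most labeled pools continue to grow at 1 mM.

**Interpretation.** Basal enrichment will not be taken as proof of capture from the xylem, as direct entry from the medium remains a possible explanation. The 1 mM feed yields lignin of altered composition and probably increases its deposition. All rates will accordingly be reported as flux in a fed cut end.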